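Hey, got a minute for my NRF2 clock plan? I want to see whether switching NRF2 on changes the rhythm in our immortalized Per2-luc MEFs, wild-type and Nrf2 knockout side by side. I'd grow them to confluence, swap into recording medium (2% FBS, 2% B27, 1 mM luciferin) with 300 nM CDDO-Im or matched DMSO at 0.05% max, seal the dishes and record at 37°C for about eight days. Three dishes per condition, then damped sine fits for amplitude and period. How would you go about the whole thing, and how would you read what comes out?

Eight days in 300 nM CDDO-Im makes me think about cell health, since dying cells also give a fading rhythm. But overt killing is more typical towards micromolar doses, and your knockout sorts this out. Without NRF2's defences, those cells should be at least as vulnerable, so poisoning wouldn't weaken the wild-type rhythm while sparing theirs. I'd go ahead.

Grow both lines to equal confluence, synchronise them together with the medium change, match the DMSO, then seal and record side by side. Check Nqo1 induction in spare dishes to confirm NRF2 switched on, and look at the monolayers when you unseal. Drop the first 12 to 24 hours, detrend, and fit amplitude, period and damping for each dish. Compare drug with DMSO within each line, test the genotype-by-treatment interaction, and repeat on separate days.

A change in wild-type that is absent in the knockout means NRF2 activation alters the rhythm. A similar change in both points to an NRF2-independent drug effect. No change despite Nqo1 induction means this level of activation has no detectable effect.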